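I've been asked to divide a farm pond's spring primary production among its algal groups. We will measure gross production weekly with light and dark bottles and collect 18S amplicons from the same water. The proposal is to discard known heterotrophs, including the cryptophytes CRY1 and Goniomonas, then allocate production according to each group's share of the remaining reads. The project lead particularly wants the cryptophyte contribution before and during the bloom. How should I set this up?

First I need to establish that the reads receiving production represent cells with plastids. Before a reservoir bloom, pigmented cryptophytes can be almost absent while cells that bind a cryptophyte probe but show no plastid dominate the surface eukaryotes. Few are CRY1 then, yet most cryptophyte reads have the names of mainly photosynthetic genera. If similar cells live in our pond, and if their amplicons receive those names, I would be crediting photosynthesis to heterotrophs.

1. I'll preserve an aliquot in Lugol's with every DNA sample and keep it dark.
2. I'll count and measure plastid-bearing cryptophytes in settling chambers, together with the other algae. Concentration times mean cell volume gives each group's biovolume.
3. I'll pick eight dates from before to after the bloom and express cell counts and filtered reads as shares of the same taxa and size range. Cyanobacteria and cells too small to identify stay out of this comparison.
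4. I'll check whether the cryptophyte shares track, watching especially for plentiful reads on dates with few pigmented cells. Differences in gene copy number can also separate the curves, so I won't diagnose heterotrophs from that alone.
5. If they track, reads can describe cryptophyte relative abundance, backed by occasional counts. Otherwise, I'll count every date.
6. I'll treat the move from abundance to production as a separate assumption. A rough allocation is group production = total production × group biovolume ÷ total phototroph biovolume. It assumes equal production per unit volume, and the denominator must include cyanobacteria and the smallest algae, which need fluorescence counts on a separate aliquot. Even reads that track cell numbers would need converting to biovolume for this.

I'll add the microscopy bottles to the field list and present the result as a biovolume-based estimate, assigning cryptophytes production only in proportion to their plastid-bearing cells.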